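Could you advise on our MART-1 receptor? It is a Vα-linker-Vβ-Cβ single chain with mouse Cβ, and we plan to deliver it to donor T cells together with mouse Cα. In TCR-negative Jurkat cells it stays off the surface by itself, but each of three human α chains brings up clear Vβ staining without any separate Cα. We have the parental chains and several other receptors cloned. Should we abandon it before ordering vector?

Keep it until you have tested it with competitors present. An α chain with nowhere else to go rescues almost any such construct, whereas donor cells will contain β chains and your Cα.

Repeat the transfections with a full-length, nonparental β from another Vβ family. Subtract construct-alone Vβ fluorescence from both the α-plus-β sample and a Cα-only sample, then divide the first by the second. Lower is better, but this ratio is unvalidated, so run replicates and impose no cutoff. Also check that multimer binding stays strong with α and Cα together, with and without β.

Next, introduce a CDR3α point mutation that removes multimer binding while preserving expression with Cα. Put this version through the same mixtures. Binding restored by the parental α demonstrates Vα replacement, as distinct from borrowing Cα.

Cell lines can miss residual replacement, so test the mutant with parental α in donor cells, taking mutant plus Cα as background. Measure responses to titrated peptide and processed antigen too. If replacement persists, try a disulfide from Vα to the linker's C-terminal end.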